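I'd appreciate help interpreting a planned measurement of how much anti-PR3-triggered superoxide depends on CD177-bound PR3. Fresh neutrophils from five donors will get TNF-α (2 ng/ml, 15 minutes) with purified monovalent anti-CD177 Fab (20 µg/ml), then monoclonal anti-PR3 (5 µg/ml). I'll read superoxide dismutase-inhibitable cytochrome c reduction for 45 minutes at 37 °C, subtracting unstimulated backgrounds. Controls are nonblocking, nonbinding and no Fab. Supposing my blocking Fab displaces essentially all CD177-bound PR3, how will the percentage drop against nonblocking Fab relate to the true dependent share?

Let's put rough numbers on the board. Fab at 20 µg/ml is about 400 nM, and anti-PR3 is about 33 nM. Assuming two million cells per ml and around a hundred thousand CD177-bound PR3 molecules per cell, we displace roughly 0.3 nM PR3. That is far too little to mop up the antibody and exaggerate inhibition.

Could the Fab lower output by killing cells? A 30% false drop would require disabling roughly a third of them early in this one-hour experiment. Fresh neutrophils undergo apoptosis over many hours, and a purified monovalent Fab has no Fc and cannot cross-link its target. Selective killing by the blocking Fab is therefore unlikely.

Could the detector run out? Cytochrome c accepts one electron per molecule, so 100 µM captures at most 100 nmol of superoxide per ml. A rough burst of 10 to 30 nmol per million cells gives 20 to 60 nmol per ml at our assumed density, which fits. Much denser cells or less cytochrome c could clip the control and understate inhibition, so we should confirm that its trace stays below the fully reduced absorbance obtained with dithionite.

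With that headroom, the background-subtracted percentage drop against nonblocking Fab should approximate the true dependent share in each donor. A 50% drop means about half the burst requires CD177-bound PR3 under these conditions, with the remainder supported by independently held PR3. Agreement among the three controls would confirm that the nonblocking Fab is a neutral reference.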